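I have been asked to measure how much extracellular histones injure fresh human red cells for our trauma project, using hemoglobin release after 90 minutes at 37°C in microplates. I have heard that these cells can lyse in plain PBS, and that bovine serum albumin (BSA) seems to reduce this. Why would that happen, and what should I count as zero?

I cannot say why. Proteins in general might protect the cells, or albumin alone might mask damage from buffer, plastic or handling. Neither explanation is established. If histones also lower background, matching PBS could conceal injury.

I will run PBS and equimolar BSA together. If BSA reads lower, I will add an unrelated inert protein, and adopt the protein zero only if those two agree. Otherwise I will report both baselines, and call borderline histone readings injury only if they rise with dose or fall specifically with an inhibitor.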